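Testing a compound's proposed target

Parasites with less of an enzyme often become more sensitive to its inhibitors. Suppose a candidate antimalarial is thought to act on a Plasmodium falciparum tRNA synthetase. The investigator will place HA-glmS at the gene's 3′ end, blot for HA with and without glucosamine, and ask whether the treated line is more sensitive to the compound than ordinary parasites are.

Measure the synthetase against the untagged parent before interpreting any sensitivity curve. The prediction assumes that treated parasites hold less enzyme than normal, which a fading HA band cannot establish. At pfut in 3D7 trophozoites, the cassette raises protein more than twofold, and substantial knockdown brings it only slightly below the parental level. A similar rise here could leave sensitivity ordinary and lead you to reject the true target. The frequency of such rises at other genes remains unsettled.

Culture parent and tagged clones with and without 5 mM glucosamine. Monitor growth over three cycles, checking that the parent is unaffected. At roughly 120 hours, blot equivalent stages with an antibody to the native synthetase, using tubulin for normalisation. Calculate the untreated clone's level relative to the untreated parent, then multiply by the fraction that survives treatment. Present both factors and their product beside the compound's curves for all four conditions.

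When the product is well below one, proceed with the sensitivity comparison. When it is near one, retain the target hypothesis and obtain deeper depletion.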